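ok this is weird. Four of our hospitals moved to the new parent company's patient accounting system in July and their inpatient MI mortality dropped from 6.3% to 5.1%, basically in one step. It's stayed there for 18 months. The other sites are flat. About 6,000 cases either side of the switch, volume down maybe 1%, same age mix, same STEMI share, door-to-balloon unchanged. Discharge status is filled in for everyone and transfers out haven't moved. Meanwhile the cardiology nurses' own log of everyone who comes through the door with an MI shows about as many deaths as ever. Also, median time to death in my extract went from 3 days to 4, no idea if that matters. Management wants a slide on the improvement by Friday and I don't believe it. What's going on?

The new system is probably dropping early deaths from your inpatient extract, because billing rules decide whether someone who dies soon after arrival counts as an inpatient. You've lost roughly 75 deaths and 60 cases, about what you'd expect if the missing patients nearly all died. The longer time to death does matter, because removing the earliest deaths pushes the median up.

1. Most likely, patients who die soon after arrival now remain emergency, observation or outpatient encounters, perhaps because inpatient status needs a completed admission order or bed assignment. Ask patient accounting what changed, and pull all encounter types.
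2. They may still be inpatients, but with shock or another diagnosis listed first. Search for MI in any position.
3. Their accounts may be held or filtered out as same-day stays. Check unbilled accounts and your length-of-stay filter.

To tell these apart, look up the nurses' post-switch deaths by medical record number and see where those missing from your extract ended up. Also count deaths on days 0 to 1 before and after July. I'd expect those to collapse, especially on day 0, while later deaths hold steady.

Then rerun both periods, adding deaths without admission that have MI listed first to both deaths and cases. Don't add emergency patients transferred or sent home. If you can't by Friday, use the nurses' log, or exclude all stays with identical admission and discharge dates, including survivors, from both periods. That understates mortality but makes the comparison fairer. To allow for overnight deaths, also compare mortality among patients still in hospital on day 2.

For the slide, I'd write: "Recorded mortality fell when the accounting system changed, but the clinical log shows no fall in deaths. We are reconciling the records before claiming an improvement."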